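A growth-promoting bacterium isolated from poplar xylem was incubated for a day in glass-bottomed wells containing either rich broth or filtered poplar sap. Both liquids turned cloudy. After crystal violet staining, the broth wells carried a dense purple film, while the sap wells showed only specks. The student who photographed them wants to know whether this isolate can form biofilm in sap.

Stained biofilm records only cells that both grew and held on through washing. Swapping broth for sap supplies the plant's fluid but omits its cellulose-rich vessel wall. Since these cells grew, the specks may reflect poor grip on glass, so test the surface before adding cells or time.

Mimic the wall with carboxymethyl cellulose (CMC) coupled to dopamine, which anchors it. Dissolve the conjugate in water at 5, 10 and 20 mg/mL, add 20 µL of 1 M NaOH per mL, and leave it on the glass overnight at 37°C. Rinse three times and confirm the layer with Calcofluor White.

Repeat both cultures on bare and coated glass. CMC may bind crystal violet, so give every combination a cell-free blank. Calculate stained area divided by total area in at least ten fields, repeat with independent cultures, and choose the coating that best separates cultures from blanks.

Coverage in sap may rise severalfold, which would expose the original result as a false negative. The evidence is thin, so let this comparison decide for your isolate.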